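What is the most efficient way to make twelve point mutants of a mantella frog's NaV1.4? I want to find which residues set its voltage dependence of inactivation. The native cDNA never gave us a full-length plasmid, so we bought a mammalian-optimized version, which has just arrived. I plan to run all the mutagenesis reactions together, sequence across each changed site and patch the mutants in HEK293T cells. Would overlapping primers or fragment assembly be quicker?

Either will do, but first establish that the parent plasmid is stable. Commercial optimization does not reliably stop a frog sodium channel from rearranging in E. coli. Every mutant needs another passage through bacteria, and a read across the mutation will miss a distant deletion. You could then blame a residue for a broken construct.

Transform the purchased plasmid into a strain intended for unstable DNA, grow it at 30 °C and examine more colonies than usual. That is a cheap precaution, though it may not be enough. If separate clones keep coming back altered, stop screening and have the gene remade with the fewest possible bases in common with the original. That is the remedy that has worked for poison frog NaV1.4. Start the design now:

1. Obtain the true frog sequence from uncloned PCR products of cDNA.
2. Encode each residue with the codon furthest from the frog's own. Resolve ties against the purchased version if it has failed.
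3. Clear any resulting repeats, promoter-like elements, GC extremes and rare-codon runs.
4. Calculate identity = matching bases / coding length. Push it as low as is practical, because there is no established safe value, and verify that every amino acid is retained.
5. Request synthesis exactly as submitted, with no automatic optimization.

Begin mutagenesis only when the parent comes through regrowth unchanged. Every mutant preparation destined for cells then needs its own digest and whole-plasmid sequence. Include mock transfections and the unmutated parent in your recordings. Even the intact parent may give modest currents, so find out whether they are large enough for inactivation curves before making all twelve.

Experience with this remedy is confined to a pair of similar genes in one vector, and many sodium channels never need it. It suits your protein-level question, but it would confound work on native codon usage or RNA regulation.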